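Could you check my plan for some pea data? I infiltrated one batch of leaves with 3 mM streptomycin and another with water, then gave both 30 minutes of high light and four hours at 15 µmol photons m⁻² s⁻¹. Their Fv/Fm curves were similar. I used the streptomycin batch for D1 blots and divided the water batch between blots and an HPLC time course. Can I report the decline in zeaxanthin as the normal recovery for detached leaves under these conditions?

Yes, you can. There would be a problem if the pigments came from streptomycin-treated leaves, because the drug can indirectly slow zeaxanthin epoxidation even when Fv/Fm matches the controls. All your HPLC samples received only water, so that cannot have happened here.

Go ahead and calculate the de-epoxidation state at each time as 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V). Plot the means with their uncertainty, and report the fall from the end of high light as normal recovery.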